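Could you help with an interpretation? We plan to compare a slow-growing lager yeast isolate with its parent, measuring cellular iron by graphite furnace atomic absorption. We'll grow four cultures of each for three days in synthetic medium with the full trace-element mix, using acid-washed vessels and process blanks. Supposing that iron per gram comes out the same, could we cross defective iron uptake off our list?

Stray iron is what most people would ask about, but your acid washing and blanks cover it.

The harder issue is that your argument rests on finding no change in something cells actively regulate. They may preserve their level of a vital nutrient despite a poor supply, so that the strain on the system shows only in elements they have no use for. An iron-only furnace measurement would miss that, and you could discard the true explanation for the slow growth.

In baker's yeast, faulty high-affinity uptake can raise molybdenum with no significant shift in iron, copper, cobalt, manganese or zinc. The cause isn't known and the evidence is slim, with other labs finding lower iron or copper. I can only suspect the same of lager yeast, but I wouldn't cross anything off.

Send digests for ICP-MS of Mo, Fe, Cu, K and Mn. Include iron-limited parent cultures to learn whether Mo is measurable and rises in your yeast. Pursue low Fe or Cu in any case. If the control responds, take high Mo in the isolate first as possible iron deficiency, perhaps secondary to copper shortage. High Mo with low K and Mn would favour a mitochondrial fault. Then test growth under iron chelation, and on glycerol with and without added iron or copper.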